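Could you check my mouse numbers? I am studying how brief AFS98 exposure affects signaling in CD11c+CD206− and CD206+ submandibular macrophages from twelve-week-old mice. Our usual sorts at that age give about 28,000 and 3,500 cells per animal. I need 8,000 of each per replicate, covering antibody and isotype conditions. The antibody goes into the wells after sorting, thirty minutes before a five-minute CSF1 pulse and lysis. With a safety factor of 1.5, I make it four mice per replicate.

Four is right. Yield planning gets harder when animals receive the antibody before harvest, because the subsets can then be depleted unequally. Labs see differing degrees of CD206+ loss in that setting, so you would budget for losing both and check with a dosing pilot. Your cells first meet AFS98 after they have been collected, so it cannot change what comes off the sorter. Your usual yields apply directly.

1. Set the collection target at 8,000 × 1.5, which is 12,000 cells of each population.
2. Divide by the yield per animal. For CD11c+ cells, 12,000 ÷ 28,000 rounds up to one mouse. For CD206+ cells, 12,000 ÷ 3,500 rounds up to four.
3. Pool four mice using your established digestion and gates. You can expect roughly 112,000 CD11c+ cells and 14,000 CD206+ cells.
4. Plate equal numbers into paired antibody and isotype wells, then stimulate and lyse as planned.

Use a separate pool for every biological replicate, and go ahead with the order at four mice each.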